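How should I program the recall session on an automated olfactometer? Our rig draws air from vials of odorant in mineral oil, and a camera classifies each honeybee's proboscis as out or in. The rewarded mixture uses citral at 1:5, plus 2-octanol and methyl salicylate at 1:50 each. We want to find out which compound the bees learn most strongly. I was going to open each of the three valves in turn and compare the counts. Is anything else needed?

Yes. Above all, add a vial of each compound at 1:500, ten times more dilute than your weakest training vial. Your camera gives the same "out" for a modest memory as for an excellent one, and a strong odour can push both over the response threshold. Setting all the vials to 1:50 could leave that ceiling in place.

1. Load every compound at 1:500, 1:50 and 1:5. Expect the first level to tell you most.
2. Use separate bees to confirm that each compound can be learnt and told from the others at 1:500. This keeps detection problems from looking like weak memory.
3. Pilot on the rig itself. The tenfold guideline has a slim basis, using hexane on filter paper, and oil releases odorants differently. If every compound still matches the mixture, dilute again. If none gets a response, try something between 1:500 and 1:50.
4. Condition at least 30 bees per mixture, with three rewarded trials ten minutes apart and another the next morning.
5. Program unrewarded tests in ascending concentration, with random compound order at each level. Put a rewarded mixture trial between tests to limit extinction, feeding for just 0.5–1 second so the bees stay hungry. Analyse those that keep answering the mixture, and state how many you dropped.
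6. Run further groups with each compound dominant, plus an equal-ratio group. An advantage caused by concentration should follow the dominant compound.
7. Apply Cochran's Q, followed by McNemar tests of each stimulus against the mixture. Use 0.05/k for k comparisons, which is 0.0056 for your nine. Show the proportions, because a nonsignificant result does not prove equal learning.

Later, stronger tests come after extra rewards, so assign separate bees to each dilution if you need to separate concentration from practice. Your ranking will hold only for this mixture, and conditioning to single compounds will not reliably predict it.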